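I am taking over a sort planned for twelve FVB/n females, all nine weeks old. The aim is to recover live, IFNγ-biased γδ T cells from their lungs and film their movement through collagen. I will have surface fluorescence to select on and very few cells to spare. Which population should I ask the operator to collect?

Most people would reach for NK1.1⁺ cells, which in C57BL/6J tend to be CD27⁺ and IFNγ-biased. But in FVB/n, at least in one colony, that stain favors the CD27⁻, IL-17-biased side. I would probably be filming the wrong cells.

I will spend a few lungs on stimulation and joint staining for NK1.1, CD27, IFNγ and IL-17A. CD27 needs to raise the IFNγ-producing share and cut the IL-17A-producing share against total γδ T cells. Its sorting purity and recovery remain uncertain, but if it delivers that enrichment, I will request CD27⁺ cells and leave NK1.1 ungated.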